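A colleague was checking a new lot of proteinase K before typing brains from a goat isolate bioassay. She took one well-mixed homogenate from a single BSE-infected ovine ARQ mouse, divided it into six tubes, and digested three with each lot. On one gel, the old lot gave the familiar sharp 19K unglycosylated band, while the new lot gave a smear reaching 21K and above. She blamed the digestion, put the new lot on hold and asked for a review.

Her reading is sound, and the lot should stay on hold.

An unexpected 21K signal in BSE-infected mice can be real biology. Individual recipients of the same inoculum sometimes produce different fragments, and one ARQ line need not behave like another with the same PrP sequence. When different animals are being compared, a higher band therefore proves neither a technical fault nor scrapie. Identifying the agent in that setting takes separate blots and evidence that transmission is less efficient in VRQ mice than in both ARQ and bovine PrP mice.

All six of her tubes, however, came from one homogenate of one brain. Whatever that mouse contributed is shared by every lane, and the difference follows the enzyme lot. Incomplete digestion is the natural explanation for the smear, and transmission data would add nothing.

She should troubleshoot in the ordinary way by checking the stock concentration and stated activity, preparing fresh enzyme, and repeating the paired digestion with an uninfected brain control. The lot can be released once it clears normal PrP and reproduces the sharp 19K band.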